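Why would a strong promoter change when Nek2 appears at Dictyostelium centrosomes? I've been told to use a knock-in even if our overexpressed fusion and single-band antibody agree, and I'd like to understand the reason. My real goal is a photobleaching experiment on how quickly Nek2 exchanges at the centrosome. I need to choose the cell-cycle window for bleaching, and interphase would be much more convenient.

The cause is unsettled, but the difference is clear. In Dictyostelium, overexpressed Nek2 is centrosomal throughout the cycle, and the knock-in is detectable there only around mitosis. Excess protein may bind outside its normal window, although the fusions also differ in tag. An antibody may agree because it recognizes another protein of similar size, which one band cannot exclude. Alternatively, a real interphase pool may be too faint to film or displaced by the tag. Bleaching your bright interphase spot would therefore give a rate you couldn't assign to native Nek2.

Build a C-terminal mNeonGreen knock-in with no added promoter in mScarlet-α-tubulin cells, and verify it by genomic PCR. If it is too dim for recovery curves, use two differently encoded Neon copies joined by GSSGSS, still under the endogenous promoter.

Film unbleached cells first, starting with about ten slices, 0.3 µm apart, every 15 seconds, with microtubule breakdown as time zero. Expect a signal around mitosis. Then bleach the knock-in in the steadiest part of that window, and report the result as mitotic exchange.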